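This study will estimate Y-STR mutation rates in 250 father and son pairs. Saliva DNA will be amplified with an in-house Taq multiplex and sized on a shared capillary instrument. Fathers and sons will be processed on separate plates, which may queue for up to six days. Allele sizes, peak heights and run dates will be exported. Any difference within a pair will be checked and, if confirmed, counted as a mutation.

Product handling. All plates will be frozen at −20°C immediately after cycling. Refrigeration is inadequate because residual Taq can extend the A-tailed allele, N, by another untemplated base. Unequal queue times could then create false differences between relatives. Polymerase and final extension will be limited to what eliminates N−1, as both also favor N+1.

Storage check. Evidence for this effect covers few assays, so we will assess our own. Eight reactions will be sized immediately, and portions will be held frozen, refrigerated and at room temperature for one and six days. For each locus, conversion will be calculated from peak heights as H(N+1)/[H(N) + H(N+1)]. An increase restricted to unfrozen portions will be taken as support for continued polymerase activity.

Mutation calls. Every one-base discrepancy will require new amplifications of both relatives, sized at once. This includes single clean peaks, because complete conversion leaves no doublet. Reinjecting old product will not count as confirmation, since denaturation cannot remove an added nucleotide. Where fresh and stored results disagree, the fresh result will be used.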